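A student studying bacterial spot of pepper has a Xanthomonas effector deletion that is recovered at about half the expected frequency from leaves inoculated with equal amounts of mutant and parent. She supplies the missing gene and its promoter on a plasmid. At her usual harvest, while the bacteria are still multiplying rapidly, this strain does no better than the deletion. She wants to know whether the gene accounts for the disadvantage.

**1. Why can she not yet conclude that complementation failed?**

A harvest that reveals a defect may be too early to reveal rescue. Even with a native promoter, a plasmid can seem ineffective during multiplication, yet restore competitiveness well after the population levels off.

**2. What should she do next?**

She should use the parent's growth curve in pepper to choose harvests during rapid growth, early plateau and late plateau, declaring the last primary beforehand. At each, she samples separate 1:1 competitions of the deletion and the complemented strain against the parent, with at least three replicates in each of three experiments. She also checks plasmid retention and an empty-vector control. Evidence for the delay is limited and comes from Pseudomonas in bean, so pepper needs its own time course.

**3. What would count as rescue?**

She analyzes the logarithm of the competitive index, (test/parent recovered) ÷ (test/parent inoculated). The complemented index must significantly exceed the deletion's while the deletion remains impaired. Rescue is partial if that index stays below 1, and apparently full if its confidence interval is narrow and includes 1.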